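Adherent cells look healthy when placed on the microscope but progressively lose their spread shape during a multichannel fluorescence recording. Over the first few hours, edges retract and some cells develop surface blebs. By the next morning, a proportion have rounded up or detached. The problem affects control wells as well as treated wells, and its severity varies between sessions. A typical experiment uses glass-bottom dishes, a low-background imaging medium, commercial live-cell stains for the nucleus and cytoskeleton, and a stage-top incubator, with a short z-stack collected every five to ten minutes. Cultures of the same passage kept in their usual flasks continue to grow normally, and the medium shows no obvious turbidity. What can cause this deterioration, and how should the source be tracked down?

My best bet is phototoxicity, made worse by the stains. Repeated multichannel stacks add up to a large light dose, and retraction followed by blebbing is typical. The causes to consider, likeliest first, are these:

- Light damage is worst with UV or 405 nm excitation of Hoechst. Switch to a far-red nuclear stain, reduce power, use 2x2 binning, and take fewer planes less often. Check that the light is off between exposures.
- The stains can be toxic by themselves, since many actin and tubulin probes stabilise their targets. Keep SiR-actin or SiR-tubulin at or below 100 nM and Hoechst around 50 to 100 ng/ml, and omit verapamil if possible. Depending on cell type, even 100 nM SiR-actin can cause blebs and actin aggregates over several hours, and verapamil can bring blebbing on sooner. If that probe proves responsible, try the weaker-binding SiR-XActin at 0.5 to 1 µM, added two hours ahead without verapamil and left in the medium. It is also far-red, so keep your nuclear stain in another channel.
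- Evaporation or poor temperature or CO2 control would explain the variation between sessions. Fill the humidifier, keep lids on, measure temperature in a dummy dish, and check pH with phenol red medium.
- The imaging medium may lack supplements. FluoroBrite, for example, needs serum and glutamine added, and simple salt solutions won't sustain cells overnight.
- Attachment can be marginal on bare glass. Coat with 5 to 10 µg/ml fibronectin and seed a day or two ahead.

The quickest check is to look well outside the imaged fields at the end of a run. Healthy cells there implicate the light. If the whole dish is affected, look at the other causes.

For one decisive night, put stained and unstained cells in imaging medium both on the stage and in the normal incubator, plus a glass dish with growth medium in the incubator. Image only a few fields. Damage confined to stained cells implicates the dyes, while damage throughout the stage dishes implicates the chamber. If unstained incubator cells also suffer, blame the medium, or the glass if the growth medium dish fails too. Weigh dishes before and after, aiming for under 5% liquid loss.

If gentle settings still cause damage, follow shape in transmitted light and take fluorescence only every 30 to 60 minutes.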